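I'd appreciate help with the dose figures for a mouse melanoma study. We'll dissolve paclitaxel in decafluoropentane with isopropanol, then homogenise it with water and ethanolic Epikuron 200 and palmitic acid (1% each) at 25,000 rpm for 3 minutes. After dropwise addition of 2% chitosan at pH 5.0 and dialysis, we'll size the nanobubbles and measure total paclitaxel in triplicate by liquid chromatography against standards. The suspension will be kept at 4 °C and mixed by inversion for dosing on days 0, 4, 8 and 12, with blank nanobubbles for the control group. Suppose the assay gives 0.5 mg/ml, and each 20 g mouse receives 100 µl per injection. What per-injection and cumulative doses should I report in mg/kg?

Report 2.5 mg/kg of paclitaxel per injection and 10 mg/kg cumulatively over the four injections.

Each 100 µl of a 0.5 mg/ml suspension contains 0.05 mg, and dividing by 0.020 kg gives 2.5 mg/kg. Dosing on days 0, 4, 8 and 12 gives 0.2 mg per mouse in total.

Twelve days of storage could let some bubbles aggregate or release drug, but changing these figures would require paclitaxel to degrade or be left behind in the vial. It is chemically stable over that period in a cold, mildly acidic to neutral suspension, and inversion redistributes material that has settled. Because you assay total paclitaxel after dialysis and remove nothing afterwards, drug that leaves a bubble is still part of the injected dose. A shift in particle size could affect where the drug goes, but not how many milligrams you give.

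Your methods can read: "Mice received paclitaxel nanobubbles at 2.5 mg/kg (5 ml/kg) on days 0, 4, 8 and 12, for a cumulative dose of 10 mg/kg. Controls received blank nanobubbles."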